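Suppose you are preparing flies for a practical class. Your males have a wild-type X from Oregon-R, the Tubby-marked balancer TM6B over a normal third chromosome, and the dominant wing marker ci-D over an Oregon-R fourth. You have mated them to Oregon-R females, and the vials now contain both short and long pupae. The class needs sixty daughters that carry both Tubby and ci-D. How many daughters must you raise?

Tubby together with a fourth-chromosome marker should make you ask which balancer is involved. The Tubby-marked X balancer FM7-A is a translocation that leaves its essential X tip and rDNA on an unmarked fourth. Its males die without that chromosome, so they cannot be homozygous for another fourth, and their crosses can depart from textbook ratios.

Here, however, Tubby is on TM6B, a third-chromosome balancer, and the X and the unmarked fourth both come from wild-type flies. The Tubby mutation itself does nothing to tie the X to the fourth. We can therefore multiply probabilities in the usual way.

Half the daughters receive TM6B, and independently half receive ci-D, so one quarter receive both. Sixty divided by one quarter is 240 daughters, or about 480 offspring altogether. Raise somewhat more to cover chance and the ordinary weakness of marked flies. Then move the short pupae to fresh vials, let them emerge, and keep the females with the wing phenotype.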